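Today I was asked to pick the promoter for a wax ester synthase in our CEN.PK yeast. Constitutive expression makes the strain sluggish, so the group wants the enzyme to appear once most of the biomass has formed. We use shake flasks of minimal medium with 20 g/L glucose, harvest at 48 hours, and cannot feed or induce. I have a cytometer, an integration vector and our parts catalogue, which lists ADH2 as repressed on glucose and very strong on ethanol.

ADH2 is tempting, but that entry describes cells grown on ethanol. Mine will exhaust their glucose and then live on the ethanol they made, and in that state ADH2 may deliver only about a thirtieth as much. Perhaps it comes on after protein synthesis has already dropped, although that is unsettled. I need to choose from a time course in our own batch.

At this glucose level, I expect SSA1 and HXT7 to start rising at around eight hours, with HXT7 topping out near 24 hours and SSA1 near 48. That makes SSA1 my lead, HXT7 my reserve and ADH2 just a comparator.

I will fuse each to GFP with one terminator and integrate at one locus, so copy number cannot mislead me. I also need TEF1 as a benchmark and the parent without GFP.

All five go into our medium with 100 mM MES. I will sample early, roughly every four hours around the diauxic shift, and through to 48 hours. Glucose and ethanol assays will tell me when the shift really happens with my inoculum.

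Each sample goes directly to the cytometer for 5,000 to 10,000 cells. With mean fluorescence, forward scatter and side scatter, I get N = FL / sqrt(FSC × SSC). I will plot 100 × (N / Nref − 1), where Nref belongs to the parent grown alongside.

I want a quiet start and a high absolute level during production. Late brightness could be old GFP, so I will not claim ongoing transcription. The synthase might also stress the cells and trigger SSA1 early, which I must check in the producer.

Finally, the best two get the synthase itself, since the case for SSA1 is thin and based on fluorescence. I will measure wax ester titre as well as growth, because an idle strain would look healthy too.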